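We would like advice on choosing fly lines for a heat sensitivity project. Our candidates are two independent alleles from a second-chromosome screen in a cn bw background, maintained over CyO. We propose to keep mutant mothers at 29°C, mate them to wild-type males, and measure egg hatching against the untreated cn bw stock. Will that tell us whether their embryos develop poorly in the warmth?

Most people would begin with exactly that comparison, but a parent stock can have a large deficit of its own. At 25°C, one Zuker bw; st parent hatches around half its eggs, compared with over four-fifths for partly outcrossed balancer heterozygotes. Your stock and temperature differ, so check for such a gap.

Add mutant/CyO mothers, use the same fathers throughout, and score 300 to 400 eggs per genotype across several collections at 29°C. If both controls hatch well, compare directly with cn bw.

If cn bw falls short, fix timed embryos and stage them by DAPI-stained nuclei. Analyze all eggs, then remove those that have not completed cycle 1 from each genotype and analyze again, reporting both results and the fractions removed. In bw; st, this cancels the controls' staging difference without concealing a later mutant delay. It does lose earlier mutant effects, and it cannot assign the mutation a share of the unhatched eggs.

If your controls converge and both alleles remain slow, take them forward to transgenic rescue. Otherwise, try outcrossing and retest before committing to them.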